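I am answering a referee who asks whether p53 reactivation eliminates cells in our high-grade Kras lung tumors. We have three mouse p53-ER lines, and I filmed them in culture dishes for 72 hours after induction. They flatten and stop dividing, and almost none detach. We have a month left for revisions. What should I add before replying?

A quick reply of "arrest without death" could mistake the behavior of a dish for that of a tumor. Plastic can leave Kras lung tumor cells alive after p53 returns, although the same cells arrest and undergo apoptosis in a 3D matrix, as high-grade tumors can.

Spend the month on embedded cultures, with fresh monolayers next to them. Grow all three lines for 48 hours in three parts Matrigel to two parts medium. Then supply 100 nM 4-hydroxytamoxifen or vehicle each day, including a control line lacking p53-ER. On day three of treatment, image undisturbed gels with calcein AM and ethidium homodimer, and divide dead cells by total cells over several planes. Use additional wells for cleaved caspase-3 and EdU.

Tell the referee that p53 causes apoptosis if both death measures climb above vehicle and the dying cells are not restricted to large colony cores. Experience across labs is mixed, so verify the format difference yourself and show both outcomes. Add TUNEL and Ki67 staining if you have treated tumors.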